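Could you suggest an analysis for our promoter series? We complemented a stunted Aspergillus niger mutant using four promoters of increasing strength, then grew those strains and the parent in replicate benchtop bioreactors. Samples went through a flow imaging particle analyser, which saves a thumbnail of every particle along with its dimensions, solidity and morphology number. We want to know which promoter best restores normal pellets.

Partly complemented pellets can sprout normal hyphae in patches, so the camera records rounder but more ragged silhouettes. Morphology number, approximately (solidity/aspect ratio)^1.5, can then stay level because both terms fall together.

Rank promoters by their separate gaps from the parent in diameter, aspect ratio and percentage of fungal area in pellets, with reactors as replicates. Before counting reduced solidity against a promoter, check thumbnails and microscope views for healthy outgrowth, breakage or bad outlines. Evidence for this mechanism is slim, so let your images decide whether solidity belongs in the ranking.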